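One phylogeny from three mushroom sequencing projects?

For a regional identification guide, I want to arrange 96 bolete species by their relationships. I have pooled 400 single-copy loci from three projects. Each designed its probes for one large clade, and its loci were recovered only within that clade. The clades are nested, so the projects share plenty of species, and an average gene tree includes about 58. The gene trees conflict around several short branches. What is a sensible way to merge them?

**Best answer**

Use support-weighted ASTRID, because your loci follow clade boundaries. You lack about 40% of species per gene. If those gaps were random, hybrid weighted ASTRAL would be the choice, as it is throughout 20–60%. Near 80% scattered absence it can be overtaken by ASTRAL-III, which itself may fail on still sparser data, so there you would run Asteroid and unweighted ASTER beside ASTRAL-III. Clade-restricted sampling, however, can degrade both weighted ASTRAL and ASTRAL-III even at your level.

Calculate aBayes supports, leave weak branches in place, and replace each value s with (3s − 1)/2. Weighted ASTRID then totals the supports on the path between two species, scoring terminal branches as one. It averages over genes containing both, imputes any unobserved pairs, and builds a balanced minimum evolution tree.

Run the two ASTRAL versions afterward and note disputed groups in your guide. Evidence for this preference stops a little short of half missing. If you go beyond that, simulate genes with your probe coverage and compare how well each method recovers the starting tree.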